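Within seconds of receiving carbon-13 dioxide, a maize leaf labels its photosynthetic malate. Wait an hour, however, and the labelled share can considerably exceed that working pool, probably because other stores of the same acid have gradually joined in.

Infrared measurements of polymer grafted to cellulose also run high. Unattached polymer beads become buried as the cellulose precipitates, and they absorb at the same wavelengths as attached chains. Neither measurement separates the wanted material from its chemically similar company.

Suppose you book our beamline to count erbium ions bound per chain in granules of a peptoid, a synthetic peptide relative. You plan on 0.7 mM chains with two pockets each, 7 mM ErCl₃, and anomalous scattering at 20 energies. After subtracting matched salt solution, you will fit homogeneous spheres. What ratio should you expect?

This reading, too, merges every source of one signal, so extra sources raise it. Any salt concentrated in your granules would be counted like the slow malate or buried beads, and your blank would miss it. Peptide granules can give ratios roughly tenfold too high, probably for this reason. We can only suspect the same of peptoids, but a value far above two would not establish extra binding.

We recommend fitting a separate ErCl₃ phase alongside the peptoid–erbium phase and water, and reporting only the peptoid phase's ratio. Since scattering leaves that split ambiguous, reserve material for washed pellets, measuring erbium by ICP-OES and chains by a calibrated assay. If salt inflates the homogeneous fit, this ratio should be substantially lower.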